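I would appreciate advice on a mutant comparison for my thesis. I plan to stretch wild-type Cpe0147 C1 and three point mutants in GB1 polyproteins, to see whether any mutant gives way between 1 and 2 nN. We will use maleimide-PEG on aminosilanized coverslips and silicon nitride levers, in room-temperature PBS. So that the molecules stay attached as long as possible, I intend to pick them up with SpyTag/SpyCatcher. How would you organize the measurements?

The usual instinct is to make every connection covalent, but that does not guarantee the strongest tether. With these anchors, experience at the bench is that SpyTag/SpyCatcher pickup has a lower maximum detachment force than reversible Fgβ/SdrG. The polyprotein and tip protein also vary in that comparison, so it does not identify what fails. For you, early detachment could make a weakened mutant look just like wild type, because neither would get the chance to unfold.

Give all four constructs an Fgβ tag and pull them with SdrG tips, which should take you past 2 nN. Start with wild type at 1.6 μm/s, and let that pilot define the range you can examine.

Count only single tethers with a full set of GB1 steps. Compare the variants at matched loading rates, multiplying retraction speed by the slope of force against piezo displacement just before the event. Describe any variant that stays folded as stable only up to the loads it actually received.

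Switch the whole series to Fgβ/SdrG before you express anything.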